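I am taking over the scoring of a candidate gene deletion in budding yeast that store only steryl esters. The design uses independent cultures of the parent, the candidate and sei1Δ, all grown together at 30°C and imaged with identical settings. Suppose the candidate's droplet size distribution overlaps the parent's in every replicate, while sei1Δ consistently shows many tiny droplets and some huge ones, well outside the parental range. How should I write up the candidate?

The seipin deletion is clearly abnormal in the same 30°C experiment, and that settles how I read the result. Negatives in steryl ester-only yeast are weak when droplets are so few and small that even seipin loss barely shows. If my control were missing or only mildly affected, I would repeat the work at 37°C, where droplets become more numerous and the seipin defect can be much more pronounced.

Here the control already shows both size extremes in every replicate. My strain, medium and microscope can evidently reveal a seipin defect at the usual temperature. Warming would alter membrane lipids and call for a fresh viability check, with no detection problem to justify it.

I'll present the three whole distributions together, after the routine look at any objects the shape filter rejected. The claim has to stay within the assay's reach, since a defect subtler than seipin loss might go unnoticed. I'll stay at 30°C and write that deleting the candidate causes no detectable change in droplet morphology under these conditions.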